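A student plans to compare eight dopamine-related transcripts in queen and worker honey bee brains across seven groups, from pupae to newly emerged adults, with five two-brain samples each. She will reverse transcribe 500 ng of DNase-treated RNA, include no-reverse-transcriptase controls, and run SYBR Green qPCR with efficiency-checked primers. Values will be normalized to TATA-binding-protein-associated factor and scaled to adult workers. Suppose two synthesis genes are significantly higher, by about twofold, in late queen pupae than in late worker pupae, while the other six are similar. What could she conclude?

If the conclusion proved wrong despite clean controls, normalization would be the first step to revisit. Primer efficiencies and no-reverse-transcriptase reactions cannot reveal a reference gene that varies with caste or metamorphosis. To create this result, the reference would have to be about half as abundant in late queen pupae as in late worker pupae. That would double all eight normalized values, yet six are similar. Those six would all have to fall by the same factor as the reference, which is an unlikely coincidence. Drift between stages could distort the developmental profiles but would cancel in this comparison within a stage, as does scaling to adult workers. With equal RNA inputs, the raw reference Cq values also offer a check, since the artefact requires a shift of about one cycle.

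The controls are also blind to what was dissected and when. Tyrosine hydroxylase and DOPA decarboxylase serve cuticle tanning in late pupae, and queens develop faster than workers, so adhering epidermis or mismatched stages could affect these two genes selectively. Contamination would have to contribute about as much transcript as the brain itself, consistently and mainly in queens. That is unlikely with cleanly dissected brains, and matching pupae by eye and body pigmentation deals with most of the timing difference. Nothing in the result points to either failure.

She could reasonably conclude that late queen pupal brains contain about twice the relative transcript level of these two synthesis genes, with no detectable caste difference in the other six at that stage. This supports selective, caste-related regulation of the synthesis pathway and is consistent with a greater capacity to make dopamine in developing queens. It does not establish higher enzyme activity or dopamine content, which would need direct measurement, such as HPLC of dopamine in stage-matched brains.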